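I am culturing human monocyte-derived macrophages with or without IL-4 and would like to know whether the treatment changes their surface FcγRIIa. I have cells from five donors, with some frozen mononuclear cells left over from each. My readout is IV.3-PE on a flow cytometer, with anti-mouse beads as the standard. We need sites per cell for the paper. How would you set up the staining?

Most people would add Fc block, saturate with IV.3 and read the count off the bead curve. However, that much IV.3 can also label FcγRIIb, which macrophages carry and cytokines can regulate. A shift in FcγRIIb could then pass for a shift in FcγRIIa. Using less antibody would simply undercount your target.

Cover FcγRIIb in all measurement tubes from both conditions. Chill the washed cells in azide buffer, apply an Fc block that you have confirmed preserves detection, and add unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL. After about 15 minutes, add saturating IV.3-PE directly, leave it about 20 minutes and wash cold.

Stain the beads with the same IV.3 concentration each run. Fit log capacity against log fluorescence, convert your signals and subtract each condition's converted fluorescence-minus-one value. Report antibody-binding sites.

Not every lab sees the same cross-reaction, so test your spare mononuclear cells with and without 2B6. B cells should lose nearly all staining and monocytes almost none. The same comparison on macrophages shows how much error you avoided.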